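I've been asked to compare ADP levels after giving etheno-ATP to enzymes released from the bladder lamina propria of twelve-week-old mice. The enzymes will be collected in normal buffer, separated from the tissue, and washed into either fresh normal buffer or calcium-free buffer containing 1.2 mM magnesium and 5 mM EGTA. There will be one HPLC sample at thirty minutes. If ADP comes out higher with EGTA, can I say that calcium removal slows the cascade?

I needn't worry about EGTA changing enzyme release, since the tissue will be gone before the ions change.

But I'd be inferring speed from the level of an intermediate. Any such pool rises with faster inflow, slower outflow or both, and when different enzymes control the two, nothing obliges them to respond alike. My inflow is ATP hydrolysis and my outflow is ADP hydrolysis. Writing "the cascade slows" could get the first step exactly backwards.

In fact, EGTA with magnesium can make this mixture consume ATP faster while leaving ADP unhydrolysed, which NTPDase1's tolerance of either ion would never predict. Nobody has established why, and other groups get mixed results, so I have to see it for myself.

I'll set up separate 2 µM etheno-ATP and etheno-ADP reactions in each buffer at 37°C. I'll sample every two minutes to ten minutes, then at intervals to an hour, into cold pH 4 buffer. I'll claim faster production only if the ATP curve falls faster than its control, and slower removal only if supplied ADP outlasts its own.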